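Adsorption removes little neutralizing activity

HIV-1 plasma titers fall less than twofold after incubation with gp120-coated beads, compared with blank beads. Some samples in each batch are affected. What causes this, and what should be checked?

When other samples in the same batch deplete well, the usual cause is that the affected plasmas neutralize through epitopes that the gp120 does not present well. These include the V2 apex, the gp120-gp41 interface, MPER and sometimes the N332 glycan supersite, as well as epitopes missing from that particular strain. This is a valid result, provided adsorption was complete.

Check that first by running a gp120 ELISA on the adsorbed and blank-bead samples, using the same protein. If more than about 5% of the binding titer remains, the beads were probably saturated, which is common with high-titer plasma. Dilute the plasma further or add rounds of fresh beads, typically three or four in total, until binding is gone.

If binding is gone but neutralization remains, try a gp120 from another strain, ideally one the plasma neutralizes. Then use trimer adsorption, MPER peptide competition and both apex (N160, K169) and N332 mutant viruses to locate the activity. Failure to deplete does not by itself establish a quaternary epitope. N332-dependent plasma can resist adsorption even though familiar N332 monoclonals bind gp120. How often is uncertain, so check with single and double glycan knockouts in several virus backgrounds, since these antibodies can use neighboring glycans.

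Also test affected samples against an MLV-pseudotyped control, because antiretroviral drugs cause inhibition that beads will not remove. If it is inhibited, repeat with purified IgG.

Finally, make sure the blank-bead titer is at least four times the assay limit, so that a drop is measurable. Including normal plasma spiked with VRC01 in each batch confirms that the coupled protein remains well folded.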